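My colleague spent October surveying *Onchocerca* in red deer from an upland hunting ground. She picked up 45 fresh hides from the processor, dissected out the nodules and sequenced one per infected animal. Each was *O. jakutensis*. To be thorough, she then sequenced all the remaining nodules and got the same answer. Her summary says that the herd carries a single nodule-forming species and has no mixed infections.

The identifications stand, but the summary goes beyond them. Skinning usually leaves *O. flexuosa* nodules in the carcass's back fascia, so her extra sequencing merely revisited the surface that retains *O. jakutensis*. She should report the proportion with confirmed *O. jakutensis* and state that *O. flexuosa* was poorly sampled and could still be frequent. To settle composition, she must return before carcasses are trimmed, pair them with their hides, search the fascia from shoulder blades to sacrum and on the thighs, and identify worms from both surfaces.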